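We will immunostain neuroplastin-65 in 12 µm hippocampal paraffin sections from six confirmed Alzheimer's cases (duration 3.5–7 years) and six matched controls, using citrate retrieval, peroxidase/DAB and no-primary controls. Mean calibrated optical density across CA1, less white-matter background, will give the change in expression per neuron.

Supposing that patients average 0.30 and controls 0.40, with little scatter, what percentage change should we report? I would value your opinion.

Mean DAB optical density reflects, approximately, how much accessible antigen lies in a given area of section. Neuroplastin-65 is a neuronal membrane protein concentrated in the synaptic neuropil, so the CA1 average depends both on how much each neuron makes and on how many neurons, dendrites and synapses remain. White-matter subtraction and no-primary controls address background, but neither supplies a neuron count.

Could cell loss be large enough to matter here? CA1 is among the most vulnerable regions in Alzheimer's disease, and losing a quarter or more of its neurons is entirely plausible after 3.5–7 years. That loss affects the patients specifically and is as large as your effect. If neuronal density were 75% of control, 0.30 against 0.40 could mean no change per neuron. At 60%, it could mean roughly a 25% increase. Tissue shrinkage packs the survivors together and partly offsets the loss, by an unknown amount. Little scatter does not resolve any of this.

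You can report a 25% reduction in mean CA1 neuroplastin-65 immunoreactivity, but these data give no percentage change in expression per neuron, or even its direction. To approach that question, count neurons stereologically in adjacent Nissl-stained sections and relate the signal to neuronal density in the same region. Add a synaptic marker such as synaptophysin to see whether neuroplastin falls more than the synapses that carry it.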